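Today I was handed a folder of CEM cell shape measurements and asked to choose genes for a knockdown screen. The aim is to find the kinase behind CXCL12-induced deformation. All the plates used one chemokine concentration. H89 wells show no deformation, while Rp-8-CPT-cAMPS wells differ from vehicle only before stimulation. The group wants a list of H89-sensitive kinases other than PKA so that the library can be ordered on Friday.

Leaving PKA out could doom this screen. The Rp compound acts at rest, so perhaps stimulated cAMP simply displaces it. I cannot dismiss that on Gi grounds, since CXCL12 lifts cAMP quickly in these cells, helped by calcium.

I will first request a plate with unchanged antagonist and quarter-strength CXCL12, confirm that vehicle cells still deform, and compare changes from each group's resting shape. If inhibition emerges, PKA becomes a leading candidate. Competition is still unproven, so I also want a PKA biosensor reading at both doses. Meanwhile, PKA stays on my list.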